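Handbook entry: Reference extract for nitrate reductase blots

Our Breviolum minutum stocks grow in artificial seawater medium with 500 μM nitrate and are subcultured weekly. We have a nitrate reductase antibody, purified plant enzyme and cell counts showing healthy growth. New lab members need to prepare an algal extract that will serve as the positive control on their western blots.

1. Move exponentially growing cells into nitrogen-free medium for four days. Stocks harvested directly can give blank lanes even when the blot works and the cells are assimilating nitrate.
2. Save a baseline pellet, then add 500 μM nitrate, because resupply after starvation makes the enzyme accumulate. Omit ammonium, which suppresses it.
3. Illuminate at about 150 μmol photons per square metre per second, since darkness weakens induction.
4. Collect at three and six hours, keeping the stronger extract. Process promptly, because the band disappears within hours without nitrate.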